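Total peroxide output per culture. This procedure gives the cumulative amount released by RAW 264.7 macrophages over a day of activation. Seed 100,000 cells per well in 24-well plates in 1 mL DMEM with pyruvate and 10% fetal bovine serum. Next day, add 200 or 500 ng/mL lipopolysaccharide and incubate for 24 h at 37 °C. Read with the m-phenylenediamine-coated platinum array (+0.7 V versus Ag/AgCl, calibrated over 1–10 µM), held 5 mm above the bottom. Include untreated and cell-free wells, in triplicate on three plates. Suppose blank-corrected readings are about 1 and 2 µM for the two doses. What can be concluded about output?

Let's follow the peroxide out of a cell. Some is destroyed straight away by neighbouring cells' catalase and peroxidases. The rest enters medium containing about 1 mM pyruvate, which turns it into water while forming acetate and carbon dioxide. With a rough rate constant of 2 per molar per second, we get a half-life of about six minutes. To measure accumulation, we would need it to survive well beyond 24 hours.

Next it must travel 5 mm to the electrode. It diffuses only about a millimetre in its lifetime, so what arrives depends heavily on mixing. Cell-free blanks cannot restore any of these losses.

Finally, we convert current to concentration. The coating excludes many interferents, but nitric oxide from activated macrophages may pass through and contribute, so we need a catalase check.

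We therefore cannot conclude that output was 1 and 2 nmol per well, or that it doubled. At best, we have local concentrations reflecting recent release and removal, and the day's total could be a hundredfold greater or more. For cumulative output, we should trap peroxide as it appears, using Amplex Red and peroxidase in pyruvate-free medium over short intervals across the day, check recovery of added peroxide, and integrate the rates.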